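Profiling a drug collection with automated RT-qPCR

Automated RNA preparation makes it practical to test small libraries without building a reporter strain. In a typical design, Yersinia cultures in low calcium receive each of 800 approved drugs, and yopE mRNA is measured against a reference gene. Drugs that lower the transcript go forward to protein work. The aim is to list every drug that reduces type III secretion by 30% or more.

This aim requires testing all 800 supernatants. However precise the instrument, transcripts report secretion through feedback, which appears to need roughly 70% inhibition. Drugs inhibiting by 30–50% may leave mRNA unchanged and escape even a lenient fold-change limit.

Quantify a secreted Yop by immunoassay, normalize to cell density, and scale the results so that vehicle represents 0% inhibition and a secretion-null mutant 100%. Confirm repeatable, nontoxic hits on gels, whatever their transcript levels. Because the threshold is poorly established, locate it by comparing mRNA with secretion across an inhibitor titration.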